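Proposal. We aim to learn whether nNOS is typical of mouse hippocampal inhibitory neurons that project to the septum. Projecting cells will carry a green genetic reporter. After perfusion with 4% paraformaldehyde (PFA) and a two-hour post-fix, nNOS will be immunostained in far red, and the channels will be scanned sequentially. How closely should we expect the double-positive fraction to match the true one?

Review. Many readers would ask about bleed-through, but well-separated dyes scanned in sequence make that unlikely. The weaker link is equating a lack of binding with a lack of protein in a modified specimen. Modification can put a recognition site out of reach, and the error then runs downward. The blood protein ApoE offers a precedent: one blotting antibody detects it poorly when sialic acids are attached, perhaps because they screen the site, so normal secretion can look reduced.

Fixative crosslinks probably do the screening here. Among labeled hippocampal inhibitory somata, 4% PFA can hide about half of the positives seen with light fixation. The gap for these projection cells is unknown, but I expect a low estimate, and a majority feature could be reported as a minority one.

I recommend brief 1% PFA, with 4% removed from every stage, including perfusion. Trimming the post-fix alone should not be trusted. As the best duration is unsettled, immerse blocks at 4°C for one, two or four hours, and adopt the shortest that keeps morphology and reporter intact. Include 4% tissue in the staining run. Light fixation also reveals nNOS in pyramidal cells, so use thin optical planes to assign signal correctly. Some neurons stain only in their processes, so word the somatic result as "at least this fraction".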